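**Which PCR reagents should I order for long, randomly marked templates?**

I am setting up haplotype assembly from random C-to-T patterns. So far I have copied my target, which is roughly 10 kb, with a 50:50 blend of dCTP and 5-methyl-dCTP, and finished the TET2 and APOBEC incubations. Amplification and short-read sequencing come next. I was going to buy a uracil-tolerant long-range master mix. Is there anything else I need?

Keep your 5-methyl-dCTP handy, because it belongs in the amplification as well. A normal master mix supplies only the four standard nucleotides, and with those your long converted templates may barely amplify. Adding the methylated one can make the difference between no band and a strong one. It won't scramble anything, since it base-pairs like C.

Buy an enzyme with separate nucleotides, and check that it incorporates 5-methyl-dCTP besides reading uracil. Start with these concentrations.

| Nucleotide | Final concentration |
|---|---|
| 5-methyl-dCTP | 100 µM |
| dCTP | 100 µM |
| dATP, dGTP, dTTP | 200 µM each |

Use primers that match their sites after conversion, and allow 10–15 minutes at 65–68 °C for extension. Don't rely on simply lowering that temperature instead.

This advice rests on narrow evidence, and the ratio hasn't been optimized. Test it by running tubes with and without the additive, checking for full-length DNA from cycle 15 through 30. Stop as early as yield allows.

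Your amplicon will be methylated, which could matter if you later digest it, clone it or sequence it directly with long reads.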